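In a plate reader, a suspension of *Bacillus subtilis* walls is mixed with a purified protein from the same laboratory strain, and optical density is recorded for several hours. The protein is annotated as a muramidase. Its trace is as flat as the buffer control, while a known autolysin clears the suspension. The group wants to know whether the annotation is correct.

1. Turbidity falls as walls disintegrate.
2. Suppose disintegration needs N cuts, made at rate r. Clearing then takes roughly N/r, which may outlast the assay.
3. Fewer cross-links should lower N, but switching strains may lower r. Therefore, use autoclaved cells of a less cross-linked mutant in the same background.
4. Stripping wall polymers can raise r or reduce it to zero. Therefore, assay both stripped and unstripped portions.

This reasoning extends thin evidence from gels, so test it against identically treated parental cells, with buffer controls for every substrate.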